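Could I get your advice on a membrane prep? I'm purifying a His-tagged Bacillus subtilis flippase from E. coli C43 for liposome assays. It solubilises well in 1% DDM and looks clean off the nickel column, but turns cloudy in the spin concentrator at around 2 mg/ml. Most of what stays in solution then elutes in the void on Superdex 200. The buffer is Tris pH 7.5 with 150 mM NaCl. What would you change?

First make sure there is DDM in every buffer after solubilisation, including the SEC buffer, as you don't list any. Use 0.03%, about three times the CMC. If it is already there, my best bet is overconcentration at the filter while the protein is still in imidazole.

For the next prep, I would make these changes:

- Desalt straight after elution into 20 mM Tris pH 7.5, 300 mM NaCl, 10% glycerol and 0.03% DDM, keeping everything at 4 °C.
- Use a 100 kDa concentrator if it retains your protein, since smaller cutoffs accumulate DDM. Spin at about 2,000 g, mixing every five minutes.
- Stop at 0.5 to 1 mg/ml, which is plenty for liposomes, and do two SEC runs if necessary.
- Shorten the washes and add about 0.05 mg/ml detergent-solubilised E. coli polar lipids, since delipidation is the next suspect.

The quickest diagnostic is to run fresh, unconcentrated eluate on the Superdex. A good peak puts the blame on concentration, whereas a void peak means it was already aggregating. In that case, try exchanging into 0.01% LMNG on the nickel column, although it is harder to remove with Bio-Beads.

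You may be able to skip the concentrator entirely by eluting in small fractions, desalting the richest and reconstituting that day.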